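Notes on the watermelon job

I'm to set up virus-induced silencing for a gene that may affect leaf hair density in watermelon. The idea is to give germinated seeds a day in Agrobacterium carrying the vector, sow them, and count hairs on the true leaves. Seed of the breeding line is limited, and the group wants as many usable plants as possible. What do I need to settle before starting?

Density comes first. My instinct is the OD600 0.8–1.0 I use for injections, but bottle gourd soaked for a day does far worse at the high end. Only about one seedling in four bleaches with a phytoene desaturase (PDS) marker at 1.0, against about nine in ten at 0.4. Watermelon does silence at 0.4, though I have no rate for it and can't assume that's its best density.

So I'll run a PDS pilot with about 30 seeds each at 0.2, 0.4 and 1.0, alongside an empty-vector control. I'll peel the seeds. The case for peeling is only anecdotal, so I'll add an unpeeled batch at 0.4 and see whether it bleaches less often.

Three weeks after sowing I'll count survivors and bleached plants, dividing by seeds treated so that deaths count against a treatment. Poor results throughout will send me back to check the inoculum. Good results throughout mean staying at 0.4. Otherwise, the real experiment gets whichever density yields the most bleached plants per seed.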